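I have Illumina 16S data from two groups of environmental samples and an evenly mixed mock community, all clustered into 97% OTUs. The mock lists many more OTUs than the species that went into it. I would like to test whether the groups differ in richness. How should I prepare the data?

Most people would first tighten the abundance filter until the mock looks right. That can strip real diversity, because natural samples have many rare members and an even mock has none. Begin gently, discarding OTUs seen once or twice and those under 0.005% of the whole table. Judge nearby thresholds on your unlabelled environmental samples too, easing off if believable, locally common OTUs go. A mock still several times too rich calls for chimera and contamination checks and another pipeline. UPARSE, mothur and denoisers usually produce far fewer artefacts than uclust.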